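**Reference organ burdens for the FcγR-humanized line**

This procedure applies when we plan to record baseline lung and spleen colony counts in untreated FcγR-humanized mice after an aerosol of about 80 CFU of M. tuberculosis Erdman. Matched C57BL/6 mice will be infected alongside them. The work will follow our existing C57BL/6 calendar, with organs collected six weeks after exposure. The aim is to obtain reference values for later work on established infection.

Borrowing a wild-type date is a concern early in infection. Humanized lungs contain fewer bacteria at two weeks, which is why short protection experiments in this line use about day 21, with 50 μg of intraperitoneal antibody on days −1 and 10. The shortfall disappears by week four, and burdens in the two strains do not differ at week six. The existing calendar therefore suits this job.

1. Match the groups for age and sex, so that neither distorts the reference values.
2. Expose both strains in one aerosol run, so that they receive comparable doses.
3. Follow the usual housing and welfare checks. No extra early harvest is needed, because it would not bear on a six-week baseline.
4. Prepare the normal dilution series for both strains, since their counts should fall in the same range.
5. Collect and plate lungs and spleens on day 42, which keeps the values comparable with our wild-type records, and enter CFU per organ without any strain adjustment.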